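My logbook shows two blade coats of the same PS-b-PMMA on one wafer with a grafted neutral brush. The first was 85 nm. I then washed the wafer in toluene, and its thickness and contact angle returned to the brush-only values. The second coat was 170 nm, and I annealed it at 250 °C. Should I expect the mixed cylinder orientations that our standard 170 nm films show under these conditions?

Yes, that is the right expectation. Recoating can change orientation when the earlier layer remains underneath, apparently because both layers form domains before they merge, leaving a structure that withstands prolonged heating. You would then start from how each thin layer orders. Your wash removed the earlier layer, as the return to brush-only readings shows. What you annealed was a single 170 nm coat on the usual surface. Use your standard films as the reference and inspect this wafer as you normally would, with no extra layering controls.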